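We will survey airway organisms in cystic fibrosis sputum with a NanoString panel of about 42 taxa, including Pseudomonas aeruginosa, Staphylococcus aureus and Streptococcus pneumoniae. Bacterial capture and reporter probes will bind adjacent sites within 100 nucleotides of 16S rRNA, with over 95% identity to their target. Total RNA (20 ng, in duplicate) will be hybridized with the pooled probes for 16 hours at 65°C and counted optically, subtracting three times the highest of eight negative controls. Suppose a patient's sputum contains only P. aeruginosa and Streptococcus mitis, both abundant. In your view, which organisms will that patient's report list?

The report will most likely list P. aeruginosa and, falsely, S. pneumoniae. S. mitis will appear only if the panel has a probe covering it.

The 16S sequences of S. mitis and S. pneumoniae are roughly 99% identical, so a 100-nucleotide target will usually differ by a base or two at most. Probes of about 50 nucleotides tolerate that at 65°C, and abundant S. mitis rRNA will give strong pneumococcal counts in both duplicates. Subtracting negative controls removes background but leaves this cross-hybridization intact. S. aureus should remain negative.

Label that signal "S. mitis group", and confirm pneumococcus with a more specific assay, such as lytA qPCR.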